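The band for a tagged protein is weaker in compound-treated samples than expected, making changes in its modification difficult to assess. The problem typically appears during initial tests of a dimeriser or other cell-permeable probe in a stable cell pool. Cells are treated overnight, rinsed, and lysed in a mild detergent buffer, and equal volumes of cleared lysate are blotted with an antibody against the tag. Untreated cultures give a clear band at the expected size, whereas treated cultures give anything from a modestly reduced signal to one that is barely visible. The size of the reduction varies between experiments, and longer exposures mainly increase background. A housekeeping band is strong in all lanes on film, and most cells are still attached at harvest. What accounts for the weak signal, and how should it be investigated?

The likeliest explanation is that treated lanes contain less material. Overnight exposure can slow growth or kill some cells, and loading equal volumes carries that difference onto the gel. Attached cells are not necessarily healthy, and a saturated housekeeping band on film can conceal a severalfold difference.

Measure the existing lysates by BCA, reload equal protein, and quantify against a total protein stain on a digital imager. Include half and quarter loads of the control to check linearity. If the difference disappears, loading was responsible. Then find a gentler treatment by testing several doses at two, six and sixteen hours, with cell counts and matched DMSO, ideally at 0.1% or below.

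If the loss persists, the protein may have become insoluble, as can happen after forced dimerisation. Compare supernatant and pellet with cells lysed directly in hot SDS buffer, and switch to SDS lysis if that restores the band.

A loss from whole-cell lysate suggests degradation or reduced expression. Rescue by 10 µM MG132 during a four-hour treatment supports proteasomal degradation, while qPCR tests for lower transcript levels. A tag-only control shows whether the effect depends on the protein itself. Check also for higher bands, and try an antibody against the protein, because covalent probes can shift it or affect tag recognition.

If the compound is a chloroalkane bridging HaloTag and dTAG, it may itself deplete the Halo fusion, though not every target is affected. Look for dose-dependent loss even with the recruited enzyme inactive or absent, and if so try a non-covalent system, such as bromoTAG and dTAG bridged by BDPIC.

Assess the modification relative to total target, at an early time when abundance is still unchanged.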